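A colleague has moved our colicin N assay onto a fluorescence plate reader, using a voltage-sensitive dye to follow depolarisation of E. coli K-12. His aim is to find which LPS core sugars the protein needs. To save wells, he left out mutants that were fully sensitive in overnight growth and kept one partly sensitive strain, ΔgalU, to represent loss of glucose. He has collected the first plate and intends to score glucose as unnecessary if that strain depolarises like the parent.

The plate cannot support that inference. GalU makes the glucose donor, and removing it need not remove all glucose from LPS. With about a million LPS molecules per cell, a small remainder could be ample for a low colicin dose. In potassium efflux, ΔgalU behaves almost like wild type, while the transferase deletions ΔwaaG and ΔwaaF do not respond. A dye reporting the same pores is open to the same error.

He should repeat the plate with both transferase deletions, giving every strain untreated wells because core truncation can alter dye entry. He should zero at addition, subtract untreated drift and express initial slopes relative to the parent over at least three independent runs. A negative must match its untreated wells while still responding to a general depolarising agent. The efflux rankings need this check before being carried over to fluorescence.

He should also restore the omitted strains, since growth can hide a partial defect, as with ΔwaaQ. If ΔgalU responds and ΔwaaG does not, he should examine their LPS for residual glucose.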